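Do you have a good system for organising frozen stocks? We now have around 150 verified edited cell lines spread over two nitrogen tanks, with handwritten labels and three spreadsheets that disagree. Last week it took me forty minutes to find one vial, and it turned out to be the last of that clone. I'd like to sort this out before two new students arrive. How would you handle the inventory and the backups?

Use one inventory with one row per vial, and build it from what is physically in the tanks. A shared spreadsheet with dropdowns and version history is enough for 150 lines, though Benchling or similar is better if you already keep notebooks there. Make the old sheets read-only.

Give each clone a short permanent ID. One tab holds its parent, edit, verification files and mycoplasma status. Another lists each vial's ID, passage, freeze date, tank, rack, box and position. Audit in pairs, one box at a time, keeping it in nitrogen vapour and photographing the contents. Print cryogenic labels for new vials, but just map the old ones, since ordinary cryolabels stick poorly once tubes are frozen.

Aim for three master and five working vials per active line, and masters alone for dormant ones. Split the masters between tanks, and send irreplaceable lines to another building. Have the sheet flag any working stock that falls to two, and make whoever triggers that responsible for refreezing. Test-thaw each new batch, and give both tanks level alarms and a weekly check.

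Expand last week's clone first if it's still growing, followed by any other single vials the audit finds. When the students arrive, give them working boxes only, and put a QR code to the inventory on each tank so withdrawals get logged on the spot.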